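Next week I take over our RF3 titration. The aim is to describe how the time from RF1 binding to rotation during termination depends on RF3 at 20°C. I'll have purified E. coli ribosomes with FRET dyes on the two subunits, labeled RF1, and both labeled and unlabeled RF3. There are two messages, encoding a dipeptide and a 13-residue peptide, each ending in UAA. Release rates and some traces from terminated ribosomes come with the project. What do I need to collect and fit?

Above all, I need first bindings on ribosomes that still carry peptidyl-tRNA. Even at saturating RF3, I should expect about 30 s before rotation with the dipeptide, and about half that with the longer peptide. The inherited traces show rebindings, which lack this delay. Tacking on 0.5 s for release would leave my dipeptide estimate about fivefold low without RF3, and the model predicts about thirtyfold at saturation.

Here is my order of work.

1. I'll prepare and immobilize both peptidyl-tRNA complexes, using Tris-polymix at pH 7.5 with 5 mM magnesium acetate and 4 mM GTP. Leaving out ribosome recycling factor will give me rebindings in the same movies.

2. I'll hold the sample itself at 20°C. The delay is nearly forty times shorter at 30°C, so a warming stage would distort the titration.

3. I'll start recording, then deliver labeled RF1 with RF3, using fresh complexes for each concentration from 0 to 200 nM. Movies will run for six minutes at 10 frames per second, with dyes that last well past the wait.

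4. I'll measure each ribosome's interval from first RF1 binding to rotation and average these at each concentration. Bindings after that rotation go into their own table.

5. I'll use labeled RF3 to measure k3, the rotation rate with RF3 bound, which should be about 3 per second. The titration levels off at 1/ka + 1/k3, so I need k3 independently to separate the two.

6. With k3 fixed, I'll fit each peptide's first-binding means to τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3]). Here K is the RF3 dissociation constant, k0 is the rotation rate without RF3, and the delay is treated as a single step with rate ka.

7. I'll fit the rebinding table to the same expression with 1/ka removed.

The first-binding curves will go into the report as our termination times, with 1/ka given for each peptide and the rebinding curves shown separately.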